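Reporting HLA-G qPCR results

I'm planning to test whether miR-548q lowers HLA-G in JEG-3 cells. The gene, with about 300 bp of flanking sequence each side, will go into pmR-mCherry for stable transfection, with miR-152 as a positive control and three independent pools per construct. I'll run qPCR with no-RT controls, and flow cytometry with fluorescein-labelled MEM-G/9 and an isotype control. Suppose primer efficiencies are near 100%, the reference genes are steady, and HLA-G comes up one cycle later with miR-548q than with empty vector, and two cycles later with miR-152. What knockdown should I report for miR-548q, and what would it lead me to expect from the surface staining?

At close to 100% efficiency, the product doubles every cycle, so a sample that crosses threshold one cycle later started with half as much template. With steady reference genes, your shifts are the ΔΔCt values, and relative expression is 2^(−ΔΔCt). That gives 0.5 for miR-548q and 0.25 for miR-152.

Report about 50% knockdown of HLA-G mRNA for miR-548q relative to empty vector, alongside about 75% for the positive control. Treat the three independent pools as your replicates, calculate the mean and confidence interval on the ΔΔCt scale, and then convert to fold change.

MEM-G/9 detects folded HLA-G at the cell surface, and in stable pools the existing protein will have had ample time to turn over. You should therefore expect weaker staining with miR-548q, with empty vector brightest and miR-152 dimmest. Roughly half the control signal is a reasonable first estimate for miR-548q, although the match need not be exact. MicroRNAs can also repress translation, and surface levels depend on assembly and trafficking as well as on transcript supply.

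You might wonder whether the vector's mCherry could interfere with the fluorescein reading. It would have to contribute appreciable light around 520 to 530 nm, but mCherry emits around 610 nm and is poorly excited at 488 nm. The empty vector cells express it too, so with ordinary compensation it will not create or conceal a twofold difference.

Compare median fluorescein intensity in live, single, mCherry-positive cells after subtracting the isotype background. Because JEG-3 cells express plenty of HLA-G, a halving should appear as a leftward shift of about 0.3 log units, with most cells still staining above the isotype control.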